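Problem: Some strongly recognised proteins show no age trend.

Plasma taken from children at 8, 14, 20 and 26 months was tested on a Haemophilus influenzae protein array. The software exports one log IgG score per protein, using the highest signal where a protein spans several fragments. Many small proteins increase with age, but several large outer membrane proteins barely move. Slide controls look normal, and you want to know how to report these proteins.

Rescore a protein as the mean of all its fragment log signals if its brightest fragment stays flat while others change. An early plateau or saturated spot can fix the exported maximum at one level, even as the rest of the response develops.

**Confirm the cause.** Export the individual spots. Calculate pairwise Pearson correlations over the four ages for each child and protein, and average across children and pairs. Suspect bright proteins whose averages resemble those of unreactive proteins, then view their fragment curves and raw intensities. Finding the same top fragment at all ages does not clear a protein. Confirmation is necessary because this behaviour is known from only one protein family.

**Apply the correction.** Average an identical fragment set at each age, with the bright fragment retained. If you suspect it captures antibodies nonspecifically, probe with unrelated human monoclonals. A lack of binding argues against that explanation.

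**Review the result.** Overlay the old score, new score and fragment curves. Averaging only lessens the masking, so show the dominant region separately from the others if change remains obscured.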